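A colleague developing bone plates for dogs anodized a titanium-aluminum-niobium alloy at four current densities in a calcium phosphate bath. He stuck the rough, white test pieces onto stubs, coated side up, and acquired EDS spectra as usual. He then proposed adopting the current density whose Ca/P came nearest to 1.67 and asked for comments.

The proposal is premature. Viewed from the coated side, rough layers can show ratios up to approximately 0.5 greater than they do in section, and unequal shifts can put the wrong recipe first.

He should polish cross-sections from all four conditions and take three or more EDS line scans through each coating. Within the outer 2 µm, leaving out cavities, resin and underlying oxide, he should average the calcium and phosphorus atomic percentages separately and divide the first by the second. That ranking is likelier to match diffraction, although evidence is sparse, so he should also test uncut pieces for hydroxyapatite.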